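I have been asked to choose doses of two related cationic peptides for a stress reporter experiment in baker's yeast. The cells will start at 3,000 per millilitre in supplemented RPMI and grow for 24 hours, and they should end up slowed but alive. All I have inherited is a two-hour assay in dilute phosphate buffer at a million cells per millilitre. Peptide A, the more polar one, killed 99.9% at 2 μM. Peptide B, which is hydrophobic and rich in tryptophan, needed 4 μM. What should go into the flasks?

I should dose each peptide separately, and expect that B may need less than its buffer killing concentration while A needs far more.

My first instinct was to multiply both by ten because salt weakens cationic peptides. But close analogues can differ greatly in salt tolerance. My cultures also have about 300 times fewer cells and a longer exposure, and slowing growth is easier than killing. Those changes can cancel a modest salt penalty, so 40 μM of B could leave me nothing to measure. A salt-sensitive peptide, meanwhile, can need some thirty times its buffer value to suppress growth.

1. I will assess salt tolerance. B's hydrophobicity and tryptophans are clues, but retained killing in phosphate-buffered saline would be better evidence, supported by helicity rising with salt in circular dichroism. A's lead in buffer does not settle it.
2. I will run twofold dilutions from about 0.4 to 100 μM in my final medium, at my cell density, for 24 hours. XTT reduction will give each IC90, the concentration that lowers metabolic activity by 90%.
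3. I will start at one quarter to one half of each IC90, adjusting from the curve to leave enough cells.
4. If there is no time for that pilot, I will try one quarter to one half of B's buffer value, or 1 to 2 μM. For A, I will try 8 to 15 times its value, or 16 to 30 μM.
5. I will run a dilution plate beside the flasks. Before reading the reporter, I will confirm that treated cells grew substantially, but less than controls, and that most exclude propidium iodide.

The fallback doses are guesses from thin evidence in Candida, and the link to composition is only a correlation, so the plate has the final say. I will not reuse these doses in dense cultures, biofilms or plasma.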